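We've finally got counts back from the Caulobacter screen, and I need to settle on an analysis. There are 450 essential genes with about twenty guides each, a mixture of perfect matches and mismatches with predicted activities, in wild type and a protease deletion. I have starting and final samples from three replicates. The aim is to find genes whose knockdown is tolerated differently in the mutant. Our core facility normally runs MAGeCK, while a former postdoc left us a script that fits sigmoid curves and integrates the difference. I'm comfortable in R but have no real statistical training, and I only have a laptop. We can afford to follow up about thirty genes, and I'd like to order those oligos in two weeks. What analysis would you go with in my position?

I'd use the sigmoid script, because it compares strains across knockdown strengths, which standard MAGeCK ignores. A laptop is plenty.

Drop guides with under about 50 starting reads, calculate log2 fold changes, centre on non-targeting controls (or the weakest guides of barely depleted genes), and divide by each culture's doublings if known. Calculate each gene's differences in area and in fitted fitness at zero predicted activity (or the lowest covered) per replicate, and test both with limma, adjusting them together. Area can miss very sensitive genes, where only weak guides separate the strains, so don't force curves to start at zero. Check the script by comparing wild-type replicates, which shows how large differences get by chance.

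Choose thirty by effect size among genes below 10% FDR on either score, plotting each to confirm that several guides agree. Order two guides per gene from where the curves separate most.

If the script isn't working within three days, or many fits fail, substitute each gene's mean guide difference between strains, overall and for its weakest few guides. Request MAGeCK now as a cross-check.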